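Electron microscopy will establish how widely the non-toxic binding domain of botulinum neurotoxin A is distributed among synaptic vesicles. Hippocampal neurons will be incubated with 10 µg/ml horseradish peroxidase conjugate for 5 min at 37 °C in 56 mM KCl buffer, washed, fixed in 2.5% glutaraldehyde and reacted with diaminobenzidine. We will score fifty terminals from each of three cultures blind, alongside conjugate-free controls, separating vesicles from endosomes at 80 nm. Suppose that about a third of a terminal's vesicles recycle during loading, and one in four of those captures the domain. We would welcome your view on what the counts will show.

The obvious expectation is that one third multiplied by one quarter, or about 8% of synaptic vesicles, will contain reaction product. A terminal profile with 50 vesicles would show about four dark ones among many clear ones, while conjugate-free controls should show essentially none. Individual profiles will vary considerably, and small ones will sometimes contain no labelled vesicle.

What could undo this is the stimulus itself. Five minutes in 56 mM KCl is strong, and at fixation some vesicle membrane may still be on the surface or in bulk endosomes, changing the population being counted. To matter, that loss would have to be large and strongly selective, because losing labelled and unlabelled vesicles in proportion leaves the fraction unchanged.

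Here only about a third of the vesicles take part, and retrieval operates over seconds to tens of seconds throughout loading and continues during washing. Even if a third of the participating vesicles had not yet re-formed, a starting population of 100 would leave roughly 89, of which five or six would be labelled. That gives about 6% instead of 8%, and the same biological picture. Labelled structures above 80 nm will be scored separately as endosomes, so they will not inflate the vesicle count. Depletion could lower the number of vesicles per profile somewhat, but it is no reason to change the loading protocol.

Scoring 150 terminals blind should provide thousands of vesicles and some hundreds of labelled ones, enough to estimate a fraction of this size, with the three cultures serving as the independent replicates.

The straightforward expectation holds. The counts should show the domain in roughly one synaptic vesicle in twelve, clearly above control. That figure describes the whole vesicle population and corresponds to capture by one in four of the vesicles that recycled.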